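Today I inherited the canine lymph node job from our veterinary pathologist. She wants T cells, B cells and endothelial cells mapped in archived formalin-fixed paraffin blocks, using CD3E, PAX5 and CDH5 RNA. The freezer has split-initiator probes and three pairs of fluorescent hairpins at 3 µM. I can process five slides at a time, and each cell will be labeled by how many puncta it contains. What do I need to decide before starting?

The biggest decision is how much hairpin to use. Archived tissue fluoresces, so a brief amplification could leave my real puncta too faint. But a full night at the customary 60 nM risks false ones, presumably from leftover hairpins lodging in tissue or assembling without an initiator. A B cell could then pass for a T cell too. I will therefore aim for a full night at 6 nM.

That figure is one group's recommendation, with no measured size of benefit. My first job is a series of consecutive sections at 6, 20 and 60 nM, each paired with a section lacking probes. One more, lacking hairpins, will tell me what is simply autofluorescence. I want the lowest concentration at which known positives, such as follicular B cells, remain well detected.

Assuming that is 6 nM, five slides need 500 µL, and 6 × 500 ÷ 3,000 gives 1 µL per hairpin. Six hairpins leave 494 µL for amplification buffer.

After the probe washes, I will give each hairpin its own tube, 90 seconds at 95 °C, and half an hour in a drawer at room temperature. The sections can sit in amplification buffer meanwhile. Then I will mix everything, put 100 µL under each coverslip, and allow 12 to 16 hours in darkness at room temperature. Next morning come four washes in 5× SSC with 0.1% Tween 20, lasting 5, 15, 15 and 5 minutes, followed by nuclear stain, autofluorescence quencher and mountant.

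For analysis, I will drop cells that are bright in an unused channel, dilate the nuclear masks and count puncta. Each cutoff goes at the upper tail of its marker's counts, checked by eye. CD3E and PAX5 should seldom coincide, and CDH5 cells should look like vessel lining.

I cannot promise her molecule numbers. For those I would also try 60 nM for 45 to 90 minutes, falling back on integrated intensity for unresolved puncta.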